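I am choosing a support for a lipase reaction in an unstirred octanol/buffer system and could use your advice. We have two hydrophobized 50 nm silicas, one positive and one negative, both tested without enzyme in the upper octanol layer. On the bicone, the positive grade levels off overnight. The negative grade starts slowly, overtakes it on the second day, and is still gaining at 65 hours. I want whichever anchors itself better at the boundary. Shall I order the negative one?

Please wait, because the larger modulus may just mean more sediment. The usually negative interface can reject negative silica, yet water diffusing into octanol seems to make particles cluster and fall onto it. Your positive grade could eventually settle too.

Put each grade through a 65-hour standing test in dry, partly wet and saturated octanol, and in dry octanol above buffer. Keep the vessel material and oil depth identical to the rheometer's. Photograph any clouding and assay the supernatant periodically. This matters because the mechanism has only indirect support. A presaturated rheometer run cannot substitute, as earlier exposure to water may aggravate settling.

Calculate the monolayers deposited from ΔcH/(0.6ρd), with Δc the lost mass per volume, H the oil depth, ρ the silica density and d its diameter. If water is responsible, compare the grades in initially dried oil before either deposits appreciably.

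Then run pendant drops of both grades and a particle-free blank across several pH values. Favor the grade that lowers tension, with impurities ruled out, and plateaus before sediment builds. Reassess if you later emulsify, since mixing can force negative particles onto droplets.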